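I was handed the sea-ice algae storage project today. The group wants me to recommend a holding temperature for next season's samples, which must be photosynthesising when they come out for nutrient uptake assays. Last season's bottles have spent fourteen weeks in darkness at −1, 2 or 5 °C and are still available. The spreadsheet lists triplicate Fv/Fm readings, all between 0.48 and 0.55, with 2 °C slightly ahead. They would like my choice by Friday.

If I rank these ratios, I might be choosing among three inactive treatments. After such long storage, Fv/Fm can look normal without measurable electron transport. So far, I can say only that variable fluorescence remains.

I need rapid light curves on every bottle. I'll use nine 20-second steps up to saturating irradiance E, calculating rETR = 0.5 × E × (Fm′ − F)/Fm′, with active algae and a filtered blank as checks. Only temperatures that preserve measurable transport qualify for ranking. If none does, I can't recommend any for fourteen weeks.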